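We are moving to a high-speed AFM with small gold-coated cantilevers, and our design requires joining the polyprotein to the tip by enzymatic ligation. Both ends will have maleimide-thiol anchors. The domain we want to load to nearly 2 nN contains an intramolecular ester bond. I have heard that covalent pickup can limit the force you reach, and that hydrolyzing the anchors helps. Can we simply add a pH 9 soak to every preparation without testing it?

Test it first. Hydrolysis strengthens a maleimide-thiol adduct, but weak anchors are only one possible cause of the shortfall, and pH 9 can damage your ester bond.

The lower maximum is bench experience with SpyTag/SpyCatcher against reversible Fgβ/SdrG, which exceeds 2 nN, on aminosilane-treated glass and silicon nitride. The proteins differed too. For your ligation and gold tips, that is a reason to check.

1. Using one construct and one surface batch, prepare untreated anchors and anchors hydrolyzed at both ends in mildly alkaline buffer after conjugation.
2. Collect similar numbers of single tethers with the correct fingerprint.
3. Match loading rates, calculated as retraction speed times the slope of force against piezo displacement just before rupture. Faster pulling alone raises detachment forces.
4. Compare medians and upper percentiles, because maxima grow with sample size.
5. Check that the ester bond survives treatment.

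If forces do not rise, confirm that hydrolysis occurred and look for another weak link. Adopt the soak only once it raises forces and leaves your protein intact.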